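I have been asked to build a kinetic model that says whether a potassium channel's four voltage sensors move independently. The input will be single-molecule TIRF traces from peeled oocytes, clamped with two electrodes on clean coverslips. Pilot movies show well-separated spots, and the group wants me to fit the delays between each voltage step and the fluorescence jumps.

Those delays include charging time. Membrane sealed against glass charges slowly, and a shared lag could masquerade as cooperativity. My instinct is BSA, but reducing adhesion leaves hardly any saline to carry current. I need a hydrated cushion thin enough for TIRF, which polyethylenimine provides despite being a polycation. I will request new recordings on coverslips treated for 30 minutes with the 750 kDa polymer, 8.6 mg/mL in saline, then rinsed and kept wet. Its speed is not guaranteed, so before fitting I want underside di-8-ANEPPS responses several times faster than my quickest transition.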